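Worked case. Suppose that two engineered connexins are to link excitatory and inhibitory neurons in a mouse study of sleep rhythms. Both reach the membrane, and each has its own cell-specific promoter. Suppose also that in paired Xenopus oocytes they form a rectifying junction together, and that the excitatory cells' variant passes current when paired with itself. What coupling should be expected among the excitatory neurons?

The prediction requires carrying an observation from one species' cells to another's. Any such measurement describes the protein and its surroundings together, and need not hold once the surroundings change.

The tempting answer is that the excitatory neurons will join up as the oocytes do, so the variant must be rebuilt. This may overstate the leak and waste a working tool. At least one engineered connexin self-couples in oocytes but not detectably in mammalian cells or animals. Why, and how commonly, is unknown, so the data given leave the outcome open.

The oocyte current calls for a mammalian test, which should decide the variant's fate. After a flow cytometry docking screen, perform dual patch clamp in HEK cells lacking Cx43 and Cx45, starting with about ten cell pairs per condition. Compare the intended pairing and both self-pairings with untransfected knockout pairs. If self-coupling persists, redesign. If only the intended pairing conducts, and the uncertainty excludes a leak large enough to affect the rhythm, proceed to mice, including controls with the same variant on both sides.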